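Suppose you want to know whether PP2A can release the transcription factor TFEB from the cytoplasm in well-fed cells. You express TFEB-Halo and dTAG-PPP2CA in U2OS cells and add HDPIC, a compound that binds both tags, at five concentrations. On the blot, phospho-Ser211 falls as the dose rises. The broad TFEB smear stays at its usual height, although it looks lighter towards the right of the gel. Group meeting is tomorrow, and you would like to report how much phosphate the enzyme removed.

Think about what success should look like. Dephosphorylated TFEB runs faster, so the signal should move down the gel while its total stays constant. Yours has stayed put and faded. Chloroalkane bridges between HaloTag and dTAG can deplete the target without detectably dephosphorylating it, and a phospho-antibody alone cannot distinguish missing phosphate from missing protein. Perhaps covalent labelling destabilises the fusion, and perhaps the geometry prevents catalysis. Neither idea is established.

Here is the experiment that matters most. Put the target into three lines, one with active phosphatase, one with the H118Q mutant and one with just dTAG. Titrate the transductions to equalise expression, since the mutant may lag. Run your doses in all three.

Now box the whole TFEB smear and divide by your loading control. That gives abundance. Separately, divide phospho-Ser211 by total TFEB. That gives site phosphorylation. Include a lambda phosphatase lane, where TFEB should drop by about 20 apparent kilodaltons. You may claim dephosphorylation when a shift or a lower ratio requires the compound and the working enzyme together. Fading across all three lines means depletion.

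If fading is all you get, do you give up on PPP2CA? No, you replace the tags. This very enzyme dephosphorylates TFEB when the non-covalent compound BDPIC links bromoTAG to dTAG, in either orientation. Try 100 nM for two hours. With overexpression, expect a shift within about half an hour, and do not assume a hook effect at doses up to 10 µM.

Then prove that a bridge forms. Co-immunoprecipitate the partners, compete with a 10- to 100-fold excess of a non-degrading ligand for one tag, and wash out BDPIC, which should restore the slower band in about one to four hours.

Last, repeat at endogenous levels, allowing for a smaller shift, and assay function separately, because TFEB can enter the nucleus while barely changing transcription. Halo may suit your next substrate, but every new pairing needs these checks.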